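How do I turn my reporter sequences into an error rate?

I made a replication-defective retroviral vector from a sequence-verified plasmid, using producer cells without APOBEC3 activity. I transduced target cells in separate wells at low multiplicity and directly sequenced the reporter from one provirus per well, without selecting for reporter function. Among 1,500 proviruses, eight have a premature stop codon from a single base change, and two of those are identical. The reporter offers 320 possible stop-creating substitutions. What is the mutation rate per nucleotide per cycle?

The standard calculation treats every stop-bearing genome as one mutation, and its weakness is that genomes sometimes inherit their stops. In an ongoing infection, a defective genome can be propagated, probably with proteins from intact genomes. Matching stops from one host then usually represent a single event.

Your vector, however, goes through only one cycle, and you took one provirus from each well. No sampled provirus can be descended from another, so the standard calculation is right for you.

1. Confirm that there is no excess of guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. With your producer cells, you should find none.

2. Compare each provirus with the plasmid, and record the position and substitution of each stop.

3. Count all eight, including both members of the matching pair, so that N = 8.

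4. Total the opportunities over every scored provirus, including the unmutated ones. This gives T = 1,500 × 320 = 480,000.

5. Calculate μ = 3N/T, which is 5 × 10⁻⁵ per nucleotide per cycle. The factor of three accounts for the three possible changes at each base and assumes they are equally likely.

6. Attach an exact Poisson interval. The 95% limits for eight events are about 3.5 and 15.8, which give rates of roughly 2 × 10⁻⁵ to 1 × 10⁻⁴. The small count is your main source of imprecision.

7. Check whether the match is surprising. The expected number of coincidental pairs is about R × n(n−1)/2 × (μ/3)². With R = 320 possible substitutions and n = 1,500 proviruses, that is 0.1. One pair is plausible, especially as real sites differ in mutability.

List the pair in your report, and explain that the rate covers the whole cycle, including transcription in the producer cell. If one stop had dominated many wells, I would have checked for a hotspot or a minor variant in the plasmid preparation.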